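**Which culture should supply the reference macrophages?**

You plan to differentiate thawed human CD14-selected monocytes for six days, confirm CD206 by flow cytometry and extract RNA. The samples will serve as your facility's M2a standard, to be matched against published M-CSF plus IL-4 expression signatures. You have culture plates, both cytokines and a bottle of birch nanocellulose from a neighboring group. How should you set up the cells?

The usual approach is to add M-CSF and IL-4 on plastic, and its flaw is that it spends cytokines you may not need if CD206-positive cells are all you want. In serum-free, heparin-containing medium, phosphorylated birch nanocellulose brings human monocytes to comparable CD206 levels by itself. That matters when you want cytokine-free M2-like cells, or when you are counting on that gel to be an inert support.

Neither applies here. Your standard must match signatures defined by M-CSF plus IL-4, so the treatment is part of the specification. Sharing one marker doesn't make gel-grown cells M2a, and whether they are suppressive remains unknown. You have no need to test the neighbor's bottle.

Seed 100,000 cells per well of a 96-well plate with 50 ng/mL M-CSF, and add 20 ng/mL IL-4 on day three. Keep untreated wells from each donor. On day six, check viability and compare CD206 within donors, since brightness varies widely between people. Go ahead with cytokines on plastic, and extract your reference RNA from those cultures.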